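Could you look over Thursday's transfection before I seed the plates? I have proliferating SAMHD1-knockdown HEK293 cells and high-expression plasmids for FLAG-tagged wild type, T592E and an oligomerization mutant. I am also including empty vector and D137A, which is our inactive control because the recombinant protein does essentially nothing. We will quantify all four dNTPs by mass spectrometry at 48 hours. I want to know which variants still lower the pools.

Make one change before Thursday by adding D207N as your inactive control. It disables the catalytic site, whereas D137A and your oligomerization mutant impair activation. Such regulatory mutants can look dead in a tube and still deplete dNTPs when overexpressed. Using D137A as the baseline could therefore hide real activity in your other variants.

1. Expect D207N near empty vector, T592E near wild type and D137A in between. Allow for depletion by the oligomerization mutant too.
2. Check that order in a pilot, because findings differ between labs and there is no dependable effect size.
3. Match expression on a FLAG blot, and run independent transfections to estimate uncertainty.
4. Score each dNTP as R = (empty vector − mutant) / (empty vector − wild type). This gives the share of wild-type depletion retained, which is different from a catalytic rate. D207N should score about zero.
5. Confirm the ranking by single-nucleotide incorporation.

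If either activation mutant scores above zero, try less plasmid and a knockout line to see whether abundance or residual endogenous protein contributes.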